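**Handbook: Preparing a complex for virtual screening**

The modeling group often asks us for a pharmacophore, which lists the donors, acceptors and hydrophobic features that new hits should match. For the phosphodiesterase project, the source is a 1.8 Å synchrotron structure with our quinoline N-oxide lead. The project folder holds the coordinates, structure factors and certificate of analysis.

1. Calculate a simulated-annealing omit map, excluding ligand and site waters. The certificate cannot exclude oxygen migration to carbon in the crystal, a sparsely documented change attributed to X-rays.
2. Confirm the ring's orientation, then locate its oxygen, because the likeliest product, a 2-quinolone, adds an NH donor that would misdirect screening.
3. If migration seems possible, refine both isomers with separate restraints and compare local difference peaks, because R-free cannot decide.
4. Deposit the observed species and record the added one. Ambiguous maps warrant the N-oxide with a caveat.
5. Exclude a migrated oxygen's contacts from the pharmacophore, because they belong to another compound.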